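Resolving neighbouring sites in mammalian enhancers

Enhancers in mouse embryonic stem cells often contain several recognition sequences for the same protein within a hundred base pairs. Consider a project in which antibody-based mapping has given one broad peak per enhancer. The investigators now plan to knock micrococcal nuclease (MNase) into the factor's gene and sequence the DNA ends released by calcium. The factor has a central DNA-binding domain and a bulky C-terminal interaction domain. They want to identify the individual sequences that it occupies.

A tethered nuclease explores a region centred on its attachment point. Reducing the linker shrinks that region without moving it towards the DNA. When a bulky domain keeps the attachment point at a distance, the smaller region may contain no DNA, and a properly expressed fusion can be silent. When the attachment point lies on a long flexible tail, the tail dominates and little changes. Neither outcome improves resolution.

The design should thus begin with the proven spacer of approximately 33 residues, followed by residues 83–231 of MNase. Its triple FLAG epitope and cloning residues are part of the working length. The investigators should examine what separates the binding domain from each end and, given the bulky C-terminal domain, consider an N-terminal knock-in as well. Exchanging ends can alter even the symmetry of cleavage.

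This reasoning draws on a few yeast factors. Intermediate lengths are untested in that evidence, linker composition may contribute, and lack of reach remains a likely rather than demonstrated cause of failure. Some proteins do accept short spacers, which is best established by testing both lengths together.

Before any further cell lines are derived, each fusion must show calcium-dependent cleavage relative to free nuclear MNase. In yeast, an abundant factor gives a gel smear by about 2.5 minutes. Mapping calls for briefer digestion, because prolonged cutting accumulates background and weak sites. A series spanning 10–60 seconds is the starting point, with the time chosen by enrichment at known targets. The yeast norm of 30–40 seconds may not carry over.

For each base, the corrected signal is S = G × (c/N − c₀/N₀), where G is genome size, c is the fragment-end count, N is the number of mapped fragments, and the subscript denotes free MNase. Averaging S around strong, isolated motifs in a common orientation gives the pattern of one occupied site, which may have as many as three peaks. Enhancer clusters are interpreted against this pattern, and assignments are tested by editing one motif at a time.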